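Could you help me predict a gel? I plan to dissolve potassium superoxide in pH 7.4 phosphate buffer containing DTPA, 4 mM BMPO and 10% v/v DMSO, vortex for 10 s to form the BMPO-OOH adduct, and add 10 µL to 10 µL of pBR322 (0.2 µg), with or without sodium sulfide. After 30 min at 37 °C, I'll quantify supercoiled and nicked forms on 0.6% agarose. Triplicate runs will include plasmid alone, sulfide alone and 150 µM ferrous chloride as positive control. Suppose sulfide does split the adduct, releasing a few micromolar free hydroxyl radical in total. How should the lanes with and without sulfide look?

The result depends on how much hydroxyl radical reaches the DNA, and the DMSO worries me. After mixing it is 5%, or about 0.7 M, and scavenges hydroxyl radical at roughly 5 × 10⁹ per second. Your DNA, at about 30 µM nucleotides, competes at roughly 10⁴ per second, so it catches only a few radicals per million.

A few micromolar radical therefore gives around 10 pM hits on 3.5 nM plasmid, nicking well under 1% of it. The methyl and methylperoxyl radicals formed from DMSO cut DNA too poorly to compensate. Ferrous chloride may still nick through iron bound to DNA, so a working positive control would not validate a negative result.

To test your idea, omit the DMSO and minimize BMPO and DTPA, which also scavenge. Then check sensitivity with a comparable dose of free hydroxyl radical in that mixture.

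As planned, the lanes with and without sulfide should look essentially the same, mostly supercoiled with the same background nicked band, even though sulfide splits the adduct.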